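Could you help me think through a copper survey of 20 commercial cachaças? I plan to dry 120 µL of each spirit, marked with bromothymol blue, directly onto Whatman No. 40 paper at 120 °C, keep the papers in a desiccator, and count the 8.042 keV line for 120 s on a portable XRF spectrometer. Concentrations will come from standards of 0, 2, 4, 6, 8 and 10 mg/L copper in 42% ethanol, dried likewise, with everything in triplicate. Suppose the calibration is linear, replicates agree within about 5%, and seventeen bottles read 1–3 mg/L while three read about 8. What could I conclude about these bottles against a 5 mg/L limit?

You could conclude that seventeen bottles are below the 5 mg/L limit and three clearly exceed it, at about 1.6 times the limit.

Both groups sit far from the threshold compared with your scatter, since 5% is only 0.15 mg/L at 3 and 0.4 mg/L at 8. Real cachaça contains sugars and congeners that your standards lack, but to misclassify a bottle, these would have to depress its reading by at least 40% or inflate it by about 60%.

Nothing that large is likely here. The volatile constituents leave during drying, while copper stays. Even 6 g/L of sugar leaves only about 0.7 mg of residue, spread through paper weighing roughly 10 mg per square centimetre. So little organic material would absorb roughly 1% or less of the 8 keV signal. Samples and standards also share the same volume and paper and have similar ethanol contents, so they should spread much alike.

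Your ethanol–water calibration is adequate for this survey, and you can report each bottle's mean and standard deviation against the limit.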